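Dear student,

When an inhibitor changes two processes that feed one measurement, its official target gets credit for both. Microscopists use mirin to stop cells degrading reversed DNA replication forks, then count the extra forks as ones saved. But mirin also affects a competing pathway, and may cause more forks to reverse in the first place, exaggerating degradation. Keep that in mind as we turn to your plan.

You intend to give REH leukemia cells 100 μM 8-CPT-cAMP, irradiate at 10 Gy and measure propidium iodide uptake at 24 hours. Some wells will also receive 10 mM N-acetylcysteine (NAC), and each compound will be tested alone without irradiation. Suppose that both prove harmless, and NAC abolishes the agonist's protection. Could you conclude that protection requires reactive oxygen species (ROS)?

You too would be assigning a blocker's whole effect to one action, so anything else pushing the same way would be counted in. NAC is your mirin, and dead cells are your forks: the extra ones may have a separate origin. Here, that origin is known to exist. NAC and 8-CPT-cAMP together kill about a third or more of these cells without radiation, apparently independently of scavenging. You could therefore infer ROS dependence where there is none.

Pretreat for an hour with 100 μM ascorbate instead, and verify that it lowers ROS. Run vehicle, agonist, scavenger and both, with and without irradiation. Interpret lost protection only if the unirradiated combination is nontoxic, however harmless each compound looks alone.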